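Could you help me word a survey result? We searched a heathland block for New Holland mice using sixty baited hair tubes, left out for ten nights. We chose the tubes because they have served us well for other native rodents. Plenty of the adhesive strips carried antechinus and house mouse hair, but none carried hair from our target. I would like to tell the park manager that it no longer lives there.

Hold that conclusion. Other animals' hair, and success with relatives, cannot show that your mouse enters these tubes. Alternate identical tubes with box traps at occupied sites, removing tube bait during trapping. Estimate p as the fraction of ten-night tube deployments yielding target hair. Your chance of detecting a similar population was P = 1 − (1 − p)^60, assuming independent tubes. Repeat with p's lower confidence limit. If P is low, report "inconclusive" and resurvey with the better method. Published method rankings are mixed, so rely on this local check.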